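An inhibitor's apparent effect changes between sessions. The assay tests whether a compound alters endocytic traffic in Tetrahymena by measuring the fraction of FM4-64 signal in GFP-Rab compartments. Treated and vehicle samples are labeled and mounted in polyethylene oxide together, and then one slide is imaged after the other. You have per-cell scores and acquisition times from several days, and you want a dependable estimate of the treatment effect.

Check whether the second slide contains more cells with large, dye-filled bodies enclosing small vesicles. These apparent multivesicular phagosomes become more frequent during immobilization, notably in polyethylene oxide. Their dye enters the score, so measuring every stationary cell can make waiting time look like drug action.

The main remedy is to admit only cells with few or none of these bodies. Define the limit on a practice slide, then apply it to both groups by focusing through each cell with only FM4-64 displayed. Do not reject a cell for ordinary food vacuoles or posterior endosome clusters. Avoid simply erasing the bodies from images, because the remaining traffic may be abnormal too.

Stagger the preparations so that both groups are imaged soon after mounting and equally long after labeling. Alternate which goes first.

The size of this bias is not established, so graph both scores and rejection rates against minutes on the slide. Report rejections for each treatment. If only treated cells contain the bodies immediately after mounting, the compound may be causing them, and they should be scored as a separate outcome.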